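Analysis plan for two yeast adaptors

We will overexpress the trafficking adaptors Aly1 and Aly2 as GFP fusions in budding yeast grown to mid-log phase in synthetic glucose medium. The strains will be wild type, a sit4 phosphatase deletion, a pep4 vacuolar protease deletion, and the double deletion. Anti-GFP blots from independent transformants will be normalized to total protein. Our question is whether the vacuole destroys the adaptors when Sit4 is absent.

The blots will establish whether Pep4 affects abundance, while microscopy will govern any statement about location. In budding yeast without Sit4, PEP4 deletion strongly restores overexpressed Aly2-GFP, but to the cytoplasm, and GFP does not accumulate in vacuoles whether Pep4 is present or absent. Overexpressed Aly1 recovers in only some of those cells. A lysate conceals both facts.

Primary analysis. We will stain all four strains with 15 μM CMAC, a vacuole dye, and image them at matched settings. Each cell will be scored for vacuolar and cytoplasmic GFP. We will show distributions so that a rescued minority stays visible. The images will determine which branch follows.

Vacuolar signal. If GFP accumulates there, with or without Pep4, we will first try blotting for free GFP near 27 kDa, since the tag withstands vacuolar proteases. A tagged, endocytosed transporter will be the positive control. Vacuolar loss predicts that free GFP / (free GFP + full-length fusion) increases in the sit4 strain and drops in the double deletion.

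Cytoplasmic rescue. We will quantify mRNA and follow protein decay after adding 0.1 mg/mL cycloheximide to block translation. Both are needed because, in this double mutant, Aly2 decay slows without stopping, whereas Aly1 mRNA rises and its bulk decay does not slow. Both adaptors also gain a faster-migrating band. We will incubate 15 μL of lysate with 40 units of calf intestinal phosphatase for 1 hour at 37 °C, alongside a mock reaction, and attribute a shift to phosphorylation if only the enzyme removes it.

Neither signal nor rescue. We will examine other routes, beginning with the proteasome.

Reporting rule. Dark vacuoles cannot exclude degradation below our detection limit. We will claim vacuolar degradation only for a fusion that visibly enters the organelle and releases GFP in a Pep4-dependent way. For cytoplasmic rescue, we will state that deleting PEP4 raises abundance and assign no site.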